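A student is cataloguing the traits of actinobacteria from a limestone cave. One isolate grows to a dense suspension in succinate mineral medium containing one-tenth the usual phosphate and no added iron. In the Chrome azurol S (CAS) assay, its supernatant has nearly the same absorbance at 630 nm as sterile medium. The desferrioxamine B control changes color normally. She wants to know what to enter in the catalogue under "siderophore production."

**1. Do good growth and a working control justify entering "absent"?**

No. Carbon source can change production even when growth is similar. Succinate can conceal a strong producer, as glucose can in other strains. How often this happens is uncertain, so she must test her isolate.

**2. Which cultures should she set up?**

She should put cells washed three times in saline into M9 without added iron, with succinate, 20 mM glucose and ideally 5 mM benzoate in separate, simultaneous cultures. Scarce phosphate can reduce output to nearly a third, so she should also compare full strength (about 70 mM), recording biomass and final pH. Sampling belongs on days 3, 5 and 9.

**3. How does she obtain the catalogue value?**

Phosphate disturbs CAS, so she dilutes full-strength supernatants and blanks fivefold or more in water. She converts (blank − sample)/blank using desferrioxamine B standards in matching diluted medium, multiplies by the dilution, and reports the highest approximate titer with its conditions. If everything is negative but CAS agar shows a halo, she tries another medium.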